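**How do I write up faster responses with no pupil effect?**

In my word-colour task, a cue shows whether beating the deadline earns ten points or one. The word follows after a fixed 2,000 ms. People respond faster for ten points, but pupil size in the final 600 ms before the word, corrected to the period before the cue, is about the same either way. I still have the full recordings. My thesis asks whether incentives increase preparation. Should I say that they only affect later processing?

**Accepted answer**

Look at how quickly the pupil is growing before you conclude that. With a fixed wait, participants can put off preparing until the word is nearly due. Because the pupil is slow, two traces can be similar in height while one climbs much more steeply. Your distant baseline probably adds noise as well.

Take each person's average trace for each incentive, from roughly −700 to +300 ms around the word. Set the exact start beforehand from the last upturn in the trace pooled across conditions. Running past onset is fine because cognitive responses to the word need around 400 ms, but cut off at +200 ms if it might cause a light reflex.

With t in seconds and p as pupil size, calculate Σ(t − mean t)(p − mean p) / Σ(t − mean t)². This slope needs no baseline. Compare incentives with a paired test, and report size alongside it.

Support for those exact boundaries is thin, so inspect linearity and see whether nudging them reverses the effect. Steeper slopes accompanying faster answers would strengthen an effort interpretation, though arousal remains possible.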